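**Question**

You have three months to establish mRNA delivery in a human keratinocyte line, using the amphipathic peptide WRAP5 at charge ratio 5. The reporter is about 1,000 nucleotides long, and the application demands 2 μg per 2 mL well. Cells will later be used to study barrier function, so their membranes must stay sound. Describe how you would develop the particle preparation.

**Model answer**

The composition is specified, but the time from assembly to use is not. Preparations with active or mobile constituents keep changing after they are made, often despite cooling. Immunologists must schedule around this, since neutrophils in refrigerated cattle blood start to die within hours.

Here the changeable constituent is probably unbound peptide, which can injure membranes. If it diminishes on standing, testing only new mixtures would overstate the unavoidable damage, and I might wrongly reject the required dose.

I would therefore optimise storage time, without assuming that fresh is gentlest. In HeLa cells, this dose is damaging when fresh, whereas particles held mixed at 4 °C for 30–90 days cause very little leakage and still express well. That evidence is limited and may not transfer to keratinocytes.

I would assemble a batch immediately, using 3 nmol of peptide per microgram, and refrigerate it. At 30 days I would compare it with a fresh mix on the same plate, giving four serum-free hours and measuring lactate dehydrogenase release and expression at 24 hours. I would choose the older particles only if toxicity were lower, ideally well under 20%, with sufficient expression.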